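Antibody staining is meant to show where a cell normally keeps its proteins. In HEK293 cells, however, a resident adenoviral protein packs several Wnt pathway components into a mass beside the nucleus. The staining is accurate and repeatable, but the giant complex is a product of the cell line.

Kinase assays are meant to show which proteins an enzyme adds phosphate to. A substrate purified from E. coli may have acquired some already, probably from bacterial kinases, and give a positive signal regardless. Each method misleads when a supposedly passive host has been active.

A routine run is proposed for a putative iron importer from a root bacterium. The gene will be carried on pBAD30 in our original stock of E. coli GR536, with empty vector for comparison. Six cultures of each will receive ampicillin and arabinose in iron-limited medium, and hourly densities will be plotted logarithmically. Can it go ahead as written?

Here too the host is being treated as a mere container, so anything it does will be put down to the gene. Its counterpart to the adenoviral protein is prophage ϕ80. Unlike phosphate already on a substrate, this background cannot be subtracted, because it differs between the cultures: empty pBAD30 promotes lysis, and an insert can reduce it. A sick control can thus make an inert gene look like an importer, while hourly logarithmic plots conceal the cause. Amend the run to validate the control.

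1. Add plasmid-free host, without ampicillin, and an inactive-insert culture. Duplicate the set in iron-replete medium.
2. Measure every six minutes. Examine linear plots for stalls below OD600 0.25.
3. Centrifuge samples from around the stall, and spot tenfold supernatant dilutions on a sensitive soft-agar lawn. Count viable cells too.
4. Reduce lysis by excising the FRT-flanked resistance cassettes with FLP and replacing empty vector with the inactive insert.
5. Confirm that this control follows the plasmid-free curve. Report complementation only if the candidate surpasses both specifically under iron limitation.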